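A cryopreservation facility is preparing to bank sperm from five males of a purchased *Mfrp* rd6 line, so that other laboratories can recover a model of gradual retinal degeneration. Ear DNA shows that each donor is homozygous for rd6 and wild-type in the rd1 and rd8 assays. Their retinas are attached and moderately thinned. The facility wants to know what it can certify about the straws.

Certifying the straws now could label a stock as slowly degenerating when some descendants will lose their outer nuclear layer by six weeks.

A PCR assay reports only on its target. The rd1 assay targets *Pde6b* exon 7, so it cannot see rd10 in exon 13, which purchased rd6 stock can carry. Appearance cannot fill the gap, because carriers keep attached retinas. Yet half of a carrier's sperm bear the allele. When two carrier descendants mate, 1/2 × 1/2 = 1/4 of their pups are expected to be homozygous.

The donor's DNA must therefore be read at that site. Amplify exon 13 and Sanger sequence c.1678C>T. On the coding strand, C alone is wild-type, C with T is a carrier, and T alone is homozygous. Bank only donors with C alone, and test egg donors too.

Any panel omits other mutations, so advise OCT at four and six weeks in recovered litters and later generations. The evidence comes from one colony, and only testing will show whether these males are affected.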